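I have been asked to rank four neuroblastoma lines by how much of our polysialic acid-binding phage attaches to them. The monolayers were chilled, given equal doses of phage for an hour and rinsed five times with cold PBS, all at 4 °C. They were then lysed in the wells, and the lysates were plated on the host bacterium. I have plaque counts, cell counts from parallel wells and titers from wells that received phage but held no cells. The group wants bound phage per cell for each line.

Does anything need to come off these cells before a plaque count means what we want? It would if they had been incubated warm and we were asking about entry. Phage left outside would then be counted as internal. Acid can leave this kind of phage attached while harming the cells, and proteases inactivate it only partly, so I would displace it with repeated incubations in soluble polysialic acid, wash, and subtract the titer of matched unlysed cells.

But these cells stayed at 4 °C, where they bind phage without taking it in, and attachment is what I was asked to measure. The surface phage is my signal. Stripping would discard it, and subtracting an unlysed titer would cancel much of it.

The ordinary rinse, lysis and plating were therefore right. For each well, I will divide the plaque count by the volume plated and multiply by the fold dilution and the lysate volume. Then I will subtract the cell-free background, divide by the cell count and rank the lines by bound PFU per cell, showing the spread between replicates.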